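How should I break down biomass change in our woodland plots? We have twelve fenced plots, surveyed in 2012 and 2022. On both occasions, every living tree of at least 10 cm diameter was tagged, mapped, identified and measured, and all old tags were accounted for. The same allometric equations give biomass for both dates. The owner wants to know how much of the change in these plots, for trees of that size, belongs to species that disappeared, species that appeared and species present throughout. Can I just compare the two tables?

Yes, compare them directly.

Extra work is needed when each year's data are a sample, such as one catch of insects. A scarce species can then be caught one year and missed the next, creating a loss by chance. In that case you would randomly halve each catch, use the partition between halves as the zero-year baseline, and compare years with those same halves.

You, however, recorded every qualifying tree and accounted for every tag. A species missing from your 2022 table really has no living tree of that size in the plot. Halving the inventory would manufacture absences that your fieldwork never produced.

For each plot, proceed as follows.

1. Sum tree biomass by species for each date, making sure that species names are consistent between surveys.
2. Add up the 2012 biomass of species absent in 2022, and give it a minus sign. This is the loss component.
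3. Add up the 2022 biomass of species absent in 2012. This is the gain component.
4. For species present on both dates, sum their 2022 biomass minus their 2012 biomass. This is the persisting component.
5. Check that the three components add up to the plot's total change.
6. Divide by plot area, and report each plot's values alongside the average.

In your report, define a lost species as one that no longer has a living tree of at least 10 cm in that plot. It may survive as saplings or grow just outside the fence. Likewise, a gained species may have been there for years before reaching your size threshold. Diameter measurements and allometric equations still carry their usual uncertainty, which affects the biomass values but gives you no reason to build a baseline for missed species.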